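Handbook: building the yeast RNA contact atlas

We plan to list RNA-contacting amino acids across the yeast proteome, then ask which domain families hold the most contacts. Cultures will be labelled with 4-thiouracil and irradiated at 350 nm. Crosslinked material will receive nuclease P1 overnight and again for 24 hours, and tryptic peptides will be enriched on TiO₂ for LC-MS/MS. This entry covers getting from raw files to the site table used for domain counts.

1. Enter both +306.0253 Da (4-thio-UMP − H₂S) and +385.9916 Da (the same plus HPO₃) as adducts. This step matters most. P1 leaves monophosphates, yet the two-phosphate form is the one most often identified in this preparation, so searching only the expected mass omits the leading adduct.

2. Allow two missed trypsin cleavages, since most crosslinked peptides contain one or two.

3. Search with and without +385.9916 Da at a 1% false discovery rate, and inspect the added matches for fragment coverage. The net gain is unknown until you compare.

4. Do not discard heavier matches as phosphopeptides by default. The second phosphate lies mainly on the nucleotide, for reasons still unexplained. Record a crosslinked phosphopeptide when fragments place it on a serine, threonine or tyrosine other than the crosslinked residue.

5. Where placement is ambiguous, compare lambda phosphatase and mock treatments before interpreting the match. Ordinary phosphopeptides should fall while the adduct stays first, which supports the class without verifying each site.

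6. If the heavier mass adds convincing matches, count domains from the search containing both. Otherwise, drop it for this dataset.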